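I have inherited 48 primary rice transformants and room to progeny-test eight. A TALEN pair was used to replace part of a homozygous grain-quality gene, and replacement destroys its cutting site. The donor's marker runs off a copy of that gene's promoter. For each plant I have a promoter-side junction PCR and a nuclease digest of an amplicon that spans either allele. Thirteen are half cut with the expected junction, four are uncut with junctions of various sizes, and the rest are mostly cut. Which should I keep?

The thirteen look like heterozygotes, but that shared promoter lets the donor recombine with itself and carry a real junction anywhere in the genome. Template-switching controls would miss this. Ectopic targeting or changes outside the germline could also look the same.

The four uncut plants are better bets. Losing both sites probably marks strong, early cutting, which sometimes replaces one allele while end joining mutates the other. An oversized junction could be true targeting with end joining on that side.

I will map the primers against the whole transferred DNA, check that the starting line digests completely, and score cut signal over total signal. All four resistant plants then go forward, with four half-cut plants filling the spare places.

I will self each and genotype twelve offspring, seeking seedlings that lack the original allele, retain the junction and give only donor-derived spanning sequence. Blots and long-range PCR will check both ends. The evidence for this ranking is thin, and end joining alone can destroy both sites, so the progeny must decide.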